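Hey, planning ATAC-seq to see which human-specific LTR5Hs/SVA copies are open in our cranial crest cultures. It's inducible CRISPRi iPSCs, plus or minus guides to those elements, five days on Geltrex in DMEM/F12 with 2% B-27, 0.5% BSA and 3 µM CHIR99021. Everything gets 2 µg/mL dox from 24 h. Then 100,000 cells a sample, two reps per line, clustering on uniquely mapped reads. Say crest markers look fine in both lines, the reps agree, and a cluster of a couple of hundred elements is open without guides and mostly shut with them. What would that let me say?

ATAC-seq reports where Tn5 can reach DNA, and dCas9-KRAB recruits machinery that deposits H3K9me3 and reduces accessibility around its binding sites. Your no-guide line therefore tells you which copies are open, and the guide line tells you which of those you can shut. Both get dox, CHIR and the repressor, so those exposures alone shouldn't explain the difference.

The thing to weigh with such young repeats is mapping. Human-specific copies are very similar, so many internal reads get discarded, and the usable signal comes mainly from junctions with flanking DNA and from distinguishing variants. That will make you miss some open copies, especially long SVAs. But mappability is essentially the same in both lines, assuming a shared parental background, so it wouldn't make a couple of hundred elements lose their signal only when guides are present. A weak library or a clonal quirk is also a poor explanation for a loss concentrated on the targeted families, and you'll see in the same data whether ordinary promoter peaks hold steady.

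So you could say that roughly a couple of hundred human-specific LTR5Hs/SVA copies are accessible in your day-five cranial crest cultures, and that CRISPRi largely closes them without obviously disrupting crest identity, as judged by your markers. That count is probably an underestimate, and copies with too little unique sequence should be listed as unassessed. With two reps, the set as a whole is firmer than any borderline member.

I'd call them candidate regulatory elements, since accessibility alone doesn't establish enhancer activity or crest specificity. They make a good working set for the next step, which is to overlay H3K27ac and ask by RNA-seq whether nearby genes fall when the elements close.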